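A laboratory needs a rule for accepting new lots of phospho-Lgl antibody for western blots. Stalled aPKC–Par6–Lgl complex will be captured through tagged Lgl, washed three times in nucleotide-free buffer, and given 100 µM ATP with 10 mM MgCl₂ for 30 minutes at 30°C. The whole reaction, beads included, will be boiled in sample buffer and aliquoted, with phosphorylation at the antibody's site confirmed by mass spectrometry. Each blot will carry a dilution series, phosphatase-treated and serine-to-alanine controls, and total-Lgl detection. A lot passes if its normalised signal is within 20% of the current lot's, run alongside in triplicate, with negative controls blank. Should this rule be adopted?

On the beads, Lgl is holding on to the kinase that will phosphorylate it, and the first opportunity for trouble is the three washes. Without nucleotide, some aPKC–Par6 might dissociate and be poured away, leaving part of the Lgl unmodified when ATP arrives. That would matter for measuring reaction yield. Here the material only needs enough phosphorylation to give a usable band, and mass spectrometry confirms the site while the current lot shows whether the signal is usable.

During the half hour at 30°C, the remaining kinase has adequate ATP and magnesium. Some Lgl may acquire phosphates at neighbouring serines, and some complexes may come apart as a result. Nothing is lost through that release, because beads and liquid are boiled together. Neighbouring phosphates could affect antibody binding, but both lots face the same mixture, so a difference in their response would be a real difference between the reagents.

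Boiling in sample buffer then stops the kinase and any contaminating phosphatase, fixing the composition before aliquoting. A later preparation might be phosphorylated to a different extent, but the current and candidate lots are always run alongside each other, so that variation does not shift the pass mark. Material shed from the beads also reaches the gel, along with aPKC and Par6. If any of it masqueraded as phospho-Lgl, the serine-to-alanine control should expose it, while the phosphatase control catches recognition of unphosphorylated Lgl.

At transfer and detection, the remaining hazards are uneven loading and saturated bands that make unequal lots look equal. Total-Lgl normalisation addresses the first, and the dilution series reveals the second. A 20% window is fairly tight for westerns and could occasionally reject a borderline good lot, but side-by-side triplicates make it a reasonable working tolerance.

The uncertainties in preparing the standard are thus shared by both lots, and the important ways an antibody could fail already have controls. The laboratory should adopt the rule as written.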